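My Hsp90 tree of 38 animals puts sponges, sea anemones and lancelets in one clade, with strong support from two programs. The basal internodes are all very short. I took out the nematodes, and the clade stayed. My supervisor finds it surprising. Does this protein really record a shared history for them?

Best answer: They may merely have changed least, staying together on ancestral residues while faster relatives clustered elsewhere. Both programs can share that bias, with or without nematodes.

Order all 38 by two criteria that need no accepted tree: unique replacements at highly conserved sites, and hits from 100 random sequences inserted singly in parsimony searches. Prune anything with five hits or more and recalculate through about four cycles, exposing the moderately fast animals. Should your trio remain lowest on both, slowness alone predicts it. Treat it as unresolved and examine other proteins.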